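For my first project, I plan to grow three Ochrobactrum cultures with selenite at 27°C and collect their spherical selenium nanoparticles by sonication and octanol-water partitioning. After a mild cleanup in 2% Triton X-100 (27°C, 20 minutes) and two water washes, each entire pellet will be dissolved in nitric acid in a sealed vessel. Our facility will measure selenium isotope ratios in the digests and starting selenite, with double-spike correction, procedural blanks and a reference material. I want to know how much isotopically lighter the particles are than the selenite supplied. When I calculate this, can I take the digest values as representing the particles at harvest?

The mass spectrometer will report the average isotope ratio of all the selenium in your pellet. That can differ from the particles at harvest only if preparation adds or removes enough selenium of a different composition.

The most obvious addition is leftover selenite, which becomes heavier as reduction proceeds and would make your particles look less light. However, it is soluble, and partitioning, detergent and two washes should leave very little beside a pellet of elemental selenium. Selenium in adhering proteins should likewise be a small share. For scale, even a 1% contribution differing by 10 per mil would shift your result by just 0.1 per mil, whereas microbial selenite reduction typically fractionates by several per mil.

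Losses could matter if they favoured one isotope. Sonication and Triton may strip organic coating, encourage aggregation or even alter particle structure (results on detergent effects differ between labs), but rearranging selenium within a pellet that you dissolve entirely cannot change its overall ratio. Elemental selenium is essentially insoluble in water, and 20 minutes in a nonionic detergent at 27°C offers little opportunity for oxidation or isotope exchange. Some whole particles will be lost during washing, but that does not itself separate isotopes. A bias would require the lost particles to be both a substantial share of the mass and isotopically distinct, and nothing here suggests that combination.

During digestion, the sealed vessel and oxidizing acid guard against volatile loss. The double spike corrects instrumental fractionation and any occurring after it equilibrates with the sample, while your blanks and reference material cover contamination and analytical bias.

So yes, the risk that this preparation meaningfully shifts the ratio is small, and you can go ahead as planned. Take each digest as representing that culture's particles at harvest, subtract the starting selenite's delta value, and report the mean and spread of the three differences.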